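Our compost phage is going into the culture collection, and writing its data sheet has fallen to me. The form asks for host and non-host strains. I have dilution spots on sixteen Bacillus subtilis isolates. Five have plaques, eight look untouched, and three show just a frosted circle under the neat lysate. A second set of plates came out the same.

Those three fit neither box yet. Repeating plates cannot separate non-productive damage from replication that never makes a plaque, so I need to see whether phage numbers grow. Each gets an exponential-phase liquid culture with a tenth as many phage as cells, shaken for 24 hours. I will compare starting and final supernatant titres on the propagation strain, in duplicate on two occasions. Consistent gains beyond assay error and the cell-free control mean a host, identified in broth. If the sheet must go first, I will mark all three as unresolved.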